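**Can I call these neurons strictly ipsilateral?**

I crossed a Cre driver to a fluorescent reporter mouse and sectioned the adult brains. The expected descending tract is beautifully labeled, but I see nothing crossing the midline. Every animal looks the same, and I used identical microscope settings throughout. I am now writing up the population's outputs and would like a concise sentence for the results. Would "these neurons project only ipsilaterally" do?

**Best answer:** Inject a strongly expressing Cre-dependent AAV, in a second color, into one hemisphere before claiming that. Include large injections, wait three to four weeks, and search serial sections of the opposite side as well as the midline. Reporters can show dense bundles yet miss scattered axons entirely, so your beautiful tract does not establish sensitivity elsewhere. They also label both hemispheres, hiding incoming branches among local ones, and all your animals share these weaknesses. Meanwhile, write: "No crossing axons were detected with the reporter, which does not exclude a contralateral projection."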